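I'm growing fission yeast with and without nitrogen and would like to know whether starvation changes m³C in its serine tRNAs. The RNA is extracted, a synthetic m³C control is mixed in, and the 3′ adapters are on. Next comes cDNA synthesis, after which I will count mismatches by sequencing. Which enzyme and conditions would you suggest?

Choose ProtoScript II with its own buffer, 1 mM dNTPs and 10 mM DTT. Incubate for an hour at 42 °C, then 16 hours at 35 °C. Shopping by low fidelity or m¹A bypass would lead you to HIV-1 RT or RT-1306, yet this M-MuLV derivative usually marks m³C with slightly more mismatches than either and stalls less than HIV-1 RT. Other sequences or tuned buffers could shift that order, so verify on your control that a good share of reads reaching the site, stops included, pass through with a mutation.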